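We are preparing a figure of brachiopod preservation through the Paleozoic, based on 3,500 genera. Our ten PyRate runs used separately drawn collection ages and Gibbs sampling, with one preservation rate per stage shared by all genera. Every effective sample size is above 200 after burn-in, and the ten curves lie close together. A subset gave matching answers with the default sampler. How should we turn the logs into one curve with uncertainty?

Pool the post-burn-in samples from all ten logs, then plot each stage's mean preservation rate and 95% credible interval. Pooling can conceal false convergence when a large Gibbs analysis includes Gamma variation among lineages (-mG), because stable-looking runs may settle far apart. Your genera share a single rate within each stage, so that ingredient is absent. For such a model, Gibbs and Metropolis-Hastings give nearly identical answers, and no rerun is called for. Mention in the caption that rates vary through time but are assumed equal across genera.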